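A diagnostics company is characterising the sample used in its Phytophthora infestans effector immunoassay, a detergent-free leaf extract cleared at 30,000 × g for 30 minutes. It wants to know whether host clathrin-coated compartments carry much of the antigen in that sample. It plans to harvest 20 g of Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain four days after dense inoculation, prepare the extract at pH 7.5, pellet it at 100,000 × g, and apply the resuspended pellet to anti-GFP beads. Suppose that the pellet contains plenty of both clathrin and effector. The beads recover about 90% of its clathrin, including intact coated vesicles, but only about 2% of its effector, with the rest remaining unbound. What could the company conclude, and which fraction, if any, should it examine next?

The apparent reading is that clathrin-coated compartments carry little of the antigen. Poor capture would undermine it, but the beads recovered about 90% of the clathrin. Capture of only free coat protein would also undermine it, but intact coated vesicles were recovered. If the missed clathrin carries a similar load, the associated share of pellet effector is about 2%/0.90 = 2.2%. Nonspecific sticking would make the true share smaller.

The 30,000 × g pellet could contain larger coated membranes bearing effector. That would matter for a study of uptake in the leaf, but this material is removed before the immunoassay sample exists, so it cannot change the answer.

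The 100,000 × g supernatant is part of the sample and may hold considerable effector. However, coated vesicles should sediment in an ordinary run at that force, leaving mainly disassembled clathrin behind. Soluble effector would enlarge the total and lower the coated share further.

Vesicles could also shed their coats at pH 7.5 or leak. Anything uncoated in the leaf or during extraction is already uncoated in the sample being characterised. Losses during resuspension and capture could cause an underestimate, but even an original share of 20% would require about 1 − 2.2/20 = 89% of that cargo to have escaped capture. This is not strictly excluded, but detergent-free handling and the recovery of intact coated vesicles make it unlikely.

The unbound effector might be in other vesicles, pathogen material or aggregates. Identifying its carrier would answer a different question, since that fraction retains only about a tenth of the clathrin yet nearly all the effector.

The company can conclude with good confidence that host clathrin-coated compartments carry little of the antigen in this sample, roughly 2% of the sedimentable effector and probably less of the total. This leaves open whether the effector enters cells through clathrin-mediated uptake. No further fraction needs examining.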